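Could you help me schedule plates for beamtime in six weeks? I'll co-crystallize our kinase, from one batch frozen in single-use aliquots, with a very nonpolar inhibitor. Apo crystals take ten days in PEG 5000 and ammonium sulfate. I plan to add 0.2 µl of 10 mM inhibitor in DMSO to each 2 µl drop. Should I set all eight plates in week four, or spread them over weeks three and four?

Most people would fret about protein changing between setups, but your single-use aliquots cover that. What both schedules share is an untested jump from neat organic solvent into mostly water. A compound that relies on its solvent loses that support on mixing, and if it comes out once, it will tend to come out in every repeat.

Your drops will start at roughly 0.9 mM inhibitor with plenty of salt and little DMSO. All eight plates could fail together, suggesting that the complex won't crystallize and leaving hardly any time for another round.

An inhibitor that is fully soluble in DMSO can still precipitate heavily enough to prevent crystals, and changing the stock solvent can bring them back. So set one plate this week comparing DMSO with a second vehicle. For 1 ml, mix 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Dissolve dry inhibitor at 10 mM and add the same 0.2 µl. Micelles probably explain its benefit, but support for it is slim, so give each solvent controls lacking protein and lacking ligand. In week three, commit the remaining plates to whichever gives crystals, and reserve analysis time for an omit map to confirm that the inhibitor is bound.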